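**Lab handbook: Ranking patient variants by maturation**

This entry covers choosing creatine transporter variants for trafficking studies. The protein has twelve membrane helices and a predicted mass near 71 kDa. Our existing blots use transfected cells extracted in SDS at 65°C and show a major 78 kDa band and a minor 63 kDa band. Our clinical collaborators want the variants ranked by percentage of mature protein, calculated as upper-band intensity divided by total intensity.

1. Hold the ranking. SDS extraction at 65°C can create a dominant aggregate about a quarter above the monomer, while glycosylated monomer runs below prediction. The ratio could therefore measure handling.
2. Extract membranes overnight in 1% dodecyl maltoside at 4°C, clarify, and leave overnight in reducing SDS buffer at room temperature. This limits aggregation.
3. Blot beside matched, heated SDS lysates, because size alone proves nothing. Upper bands gaining at the lower band's expense are probably aggregates, while unchanged ones may be real.
4. Score only gentle preparations, after glycosidase checks, so the ranking reflects verified glycoforms.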